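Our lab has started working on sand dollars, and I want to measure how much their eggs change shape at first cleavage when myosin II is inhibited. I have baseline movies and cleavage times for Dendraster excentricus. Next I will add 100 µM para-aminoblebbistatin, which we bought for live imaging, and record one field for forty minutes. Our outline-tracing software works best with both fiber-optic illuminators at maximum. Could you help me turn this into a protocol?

Change the lighting first. In purple sea urchin embryos, 5–7 minutes of intense white fiber-optic light can undo this block even though the drug remains in the dish and is considered photostable. Furrowing begins promptly and may go to completion. Your movie could therefore record recovery, making the inhibitor seem weak. That evidence is qualitative and limited to one species, so check it in sand dollars as you go.

1. Add the stock to calcium-free seawater while vortexing rapidly, to reach 100 µM. Prepare a matching solvent control.
2. Set the treatment time from your baseline movies. Purple urchins at 10–15°C are treated about 60 minutes before cleavage, and faster embryos need an adjusted schedule.
3. Put the treated culture in a dark incubator, and follow development in the control dish.
4. Build your shape series from successive 200–300 µL samples. Photograph each quickly at low magnification in dim brightfield, then discard it. Raise camera gain or trace by hand if the software struggles.
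5. Confirm that the dark culture stays undivided. Arrested urchins elongate or flatten slightly about 20–30 minutes after controls cleave and later become binucleate, so similar changes need not mean escape.
6. After controls divide, photograph a small arrested sample, light it at full power for 5–7 minutes without washing, and photograph it again. Monitor its temperature and hold treated siblings equally warm in darkness, because heating has not been ruled out as a contributor.
7. Tally furrowing and completed division separately. More of either in the lit sample indicates that your illumination releases the arrest.
8. Vary the exposure at your working distance and volume. Before filming continuously, confirm that embryos viewed for the full forty minutes at your chosen dim setting still resemble dark siblings.

Take any embryos for staining from the unexposed culture, and fix them under low light.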